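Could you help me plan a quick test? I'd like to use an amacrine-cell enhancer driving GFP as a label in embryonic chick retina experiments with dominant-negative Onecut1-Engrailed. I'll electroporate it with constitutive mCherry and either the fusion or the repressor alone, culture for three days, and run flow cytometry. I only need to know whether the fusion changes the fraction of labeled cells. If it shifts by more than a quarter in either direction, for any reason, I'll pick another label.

A hasty reading could approve your label just because the difference wasn't significant, when the data were too noisy to exclude a shift that matters to you. Plan to judge the size of the change and its confidence interval.

Your two conditions are the right ones. This fusion does raise several enhancers in chick retina about 2- to 4-fold, including ones from unrelated cell types. Anyone claiming specific upregulation therefore has to run unrelated reference enhancers too. You will reject the label whatever the reason for its shift, so a shared rise counts against it as fully as a specific one. The comparison with the repressor alone measures exactly what you need, and you should leave it unadjusted.

1. Prepare two mixes with identical amounts of reporter and mCherry plasmid. Add the fusion to one and a matched amount of repressor-alone plasmid to the other.
2. Electroporate several retinas of the same stage with each mix, including both conditions in every session.
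3. Culture for three days, dissociate each retina separately, and collect enough cells to count the GFP-positive population reliably.
4. Set gates with nonfluorescent and single-color samples, and keep them the same for both conditions.
5. For each retina, calculate the percentage of mCherry-positive cells that also express GFP.
6. Divide the mean percentage with the fusion by the mean with the repressor alone. Calculate a 95% confidence interval for that ratio, treating each retina as one replicate.

Your tolerance corresponds to ratios from 0.75 to 1.25. If the interval straddles either limit, run a larger set of retinas before choosing. If it lies entirely outside that range, pick another label. If it lies entirely inside, go ahead and use this one.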